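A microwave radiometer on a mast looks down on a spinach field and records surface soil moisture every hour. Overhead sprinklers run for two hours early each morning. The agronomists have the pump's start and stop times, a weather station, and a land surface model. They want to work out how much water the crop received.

Mean modeled moisture θ depends on both amount I and timing: pulses can leave soil wetter even averaged over all hours. With S = Δθ/ΔI, a constant-rate fit requires θ_constant + S × error ≈ θ_pulsed. Therefore, error ≈ (θ_pulsed − θ_constant)/S.

Because S can be small, 0.01 cm³/cm³ can mean 20% or more, and totals can end up half too large with correlation still high. Fit amounts using the pump's actual hours.

Support for this effect is uneven, so evaluate the formula yourself, running equal water under both schedules and varying the amount to obtain S.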